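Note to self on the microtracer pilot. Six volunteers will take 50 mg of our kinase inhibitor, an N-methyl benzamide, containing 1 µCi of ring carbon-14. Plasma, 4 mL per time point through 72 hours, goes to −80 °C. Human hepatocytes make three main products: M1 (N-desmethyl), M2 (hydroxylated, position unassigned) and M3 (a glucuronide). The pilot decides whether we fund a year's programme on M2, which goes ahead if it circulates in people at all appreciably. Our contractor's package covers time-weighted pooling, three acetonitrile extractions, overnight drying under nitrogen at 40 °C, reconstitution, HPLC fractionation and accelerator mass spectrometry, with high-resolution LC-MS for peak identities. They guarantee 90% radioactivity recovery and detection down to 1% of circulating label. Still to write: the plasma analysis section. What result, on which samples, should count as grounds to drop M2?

The obvious rule is to drop M2 if it falls below 1% of label in the time-weighted pool. Sensitivity is covered by the contract, and the ring label stays put through demethylation or hydroxylation. Pooling could dilute a brief early peak, but it measures exposure, which is what I care about. The unrecovered 10% could hide something, although a simple hydroxylated product should extract much like the parent.

But would M2 still be M2 when it reached the column? Its position is unassigned, and on an N-methyl amide one natural site is the methyl itself. That gives an N-hydroxymethyl amide, the intermediate on the way to M1. Such compounds can last long enough to circulate, yet lose formaldehyde with warmth or base. Mine would sit in thawed plasma, which turns alkaline as carbon dioxide escapes, and then spend a night at 40 °C in a concentrating extract. Any that decomposed would become M1 with its ring label intact. Recovery would still exceed 90%, and LC-MS would correctly identify M1, so nothing in the package would flag the loss. Seeing M2 in hepatocytes doesn't clear this, since those samples may have been handled more gently.

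M2 may well be a stable ring hydroxyl, so this is only a risk, but it bears directly on the result that would cancel the programme. I can test it without knowing the structure, by spiking hepatocyte-derived M2 into blank plasma at a low level and comparing M2 and M1 before and after storage and the full workup. Meanwhile I'll reserve untouched aliquots of every time point, for cold extraction without drying if that test fails.

I'm confident in this rule: drop M2 only if it is below 1% of circulating label in the time-weighted pools of all six volunteers, processed by a method shown to preserve spiked M2. Absence without that demonstration is inconclusive.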